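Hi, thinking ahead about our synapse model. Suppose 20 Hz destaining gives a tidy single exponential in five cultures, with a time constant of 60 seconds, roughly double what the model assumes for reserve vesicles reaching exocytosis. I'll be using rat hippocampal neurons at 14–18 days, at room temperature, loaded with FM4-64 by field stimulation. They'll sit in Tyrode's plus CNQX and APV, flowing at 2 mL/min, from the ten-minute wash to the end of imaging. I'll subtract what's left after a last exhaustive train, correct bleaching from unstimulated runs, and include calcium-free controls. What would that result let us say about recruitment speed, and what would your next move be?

A 60-second time constant describes how quickly dye leaves the boutons. To become a recruitment time, it needs each labelled vesicle to lose essentially all its dye when it first fuses.

Several other explanations are well covered. Unstimulated runs account for bleaching, calcium-free controls reveal calcium-independent loss, and CNQX and APV suppress recurrent excitation. Subtracting the final residue removes staining that cannot be released. Room temperature slows vesicle cycling, so the comparison must use a model value for that temperature.

Does fusion guarantee dye loss, though? FM4-64 has to leave the membrane or diffuse away within it, and it is a relatively sticky dye. A vesicle retrieved quickly may keep some label and need another round of fusion to lose it. Some labs find this partial loss, while others do not. Continuous flow clears dye that has reached the bath, but cannot pull it through a brief fusion opening. The exhaustive train does not reveal this either, because repeated fusion eventually releases the retained dye.

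Would the tidy exponential argue against partial release? Not much. Vesicles fusing every 30 seconds on average and losing half their dye each time could give a time constant near 60 seconds, just as vesicles fusing every 60 seconds and losing all of it would. Five cultures would establish reproducibility under either account. How much retention occurs at 20 Hz here is uncertain, but it could be enough to explain the discrepancy.

I would report the value as a destaining time constant and leave the model unchanged for now. My next move would be to measure sister cultures expressing synaptophysin-pHluorin, with bafilomycin, at the same frequency and temperature. Protons escape even during brief openings, and blocking reacidification makes the signal accumulate with each vesicle's first fusion.

If the slow component rises with a time constant near 30 seconds, dye release is the likely cause and the model stands. If it also takes about 60 seconds, I would slow the model's effective reserve-to-exocytosis step, recognising that it includes priming as well as recruitment.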